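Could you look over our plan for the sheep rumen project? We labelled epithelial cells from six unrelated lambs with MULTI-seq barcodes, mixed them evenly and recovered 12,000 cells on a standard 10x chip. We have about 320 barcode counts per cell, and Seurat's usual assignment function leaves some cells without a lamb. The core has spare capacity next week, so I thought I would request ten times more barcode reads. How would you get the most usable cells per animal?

I would hold that request. Seurat's function is HTODemux, and both it and GMM-Demux can start relabelling singlets as doublets when counts go from hundreds into thousands. You might rescue some negatives and still finish with fewer usable cells. Here is what I would do.

1. Reanalyse the present matrix with deMULTIplex2 or demux_tags from CellBouncer. They cope with a wide range of depths, and you already exceed the roughly 100 counts most callers need.

2. Set a target that does not depend on tags. Your chip produces around 0.8% doublets per thousand recovered cells, making D = 9.6%. Multiply by 1 − Σp², where p is each lamb's share. Six equal shares leave about 8% detectable.

3. Keep 0.1%, 1%, 5%, 25% and 50% of the tag reads, using three seeds apiece. Give HTODemux and the new caller the same cell list for every subset and the full library. Be suspicious if doublets keep growing past 8%.

4. Take advantage of your unrelated animals. Run several genotype demultiplexers on the expression reads, and measure each tag caller's precision and recall against their consensus. A cell that becomes a doublet with depth but contains only one lamb's alleles is probably miscalled.

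5. Make sure the new calls haven't erred the other way, with doublets far below 8% or many cells unassigned. This matters especially if you try hashedDrops, whose defaults can strand good cells. Lowering its confidence threshold, or using hashSolo, can let half or more of real doublets through with lipid tags.

6. If you are tied to HTODemux and see inflation, thin the counts or raise its positive threshold, then redo the genotype comparison.

Book the extra reads only if the tags still look sparse or noisy, and repeat these checks afterwards. Support for the depth effect is slim, so I can't give you an optimum for rumen cells in advance.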